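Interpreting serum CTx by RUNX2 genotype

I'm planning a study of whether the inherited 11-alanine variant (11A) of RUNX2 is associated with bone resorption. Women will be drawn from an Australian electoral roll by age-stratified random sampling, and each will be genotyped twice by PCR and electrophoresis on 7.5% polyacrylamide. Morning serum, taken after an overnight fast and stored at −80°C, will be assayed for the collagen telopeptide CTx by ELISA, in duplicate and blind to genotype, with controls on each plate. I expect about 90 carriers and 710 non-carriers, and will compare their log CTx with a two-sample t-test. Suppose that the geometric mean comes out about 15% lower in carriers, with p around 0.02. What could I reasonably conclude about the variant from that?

Age and weight affect CTx, but genotype is fixed at conception and you sample without regard to it, so neither should differ systematically between groups. With 90 and 710 women, chance imbalance would be roughly a tenth of a standard deviation, shifting CTx by perhaps 2%, and the t-test already allows for such random variation. Any weight difference caused by the variant would be part of its effect. Your figures imply a 95% confidence interval of roughly 3% to 26% lower. You could reasonably conclude that there is moderate evidence that 11A is associated with lower CTx, and hence lower bone resorption, in this population of women.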